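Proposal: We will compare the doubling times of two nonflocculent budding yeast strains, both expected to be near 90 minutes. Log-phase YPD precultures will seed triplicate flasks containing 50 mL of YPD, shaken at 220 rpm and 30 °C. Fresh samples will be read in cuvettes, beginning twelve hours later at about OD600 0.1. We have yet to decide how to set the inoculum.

Review: An unpredictable lag is the obvious worry, but growing cells transferred into the same medium should have little.

The schedule implies very sparse seeding, which causes trouble when growth stays in patches and a detector views only some of them. In static microplates, thinly seeded yeast form microcolonies whose placement makes replicates disagree. For that to happen, cells must settle and divide in place. Your shaken flasks keep them suspended, so each cuvette receives a representative sample.

Use the ordinary back-calculation. Twelve hours allows eight doublings, or a 256-fold increase, so start at about OD600 0.0004. Add 40 µL of a preculture at OD600 0.5 to each flask, and begin sampling as scheduled.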